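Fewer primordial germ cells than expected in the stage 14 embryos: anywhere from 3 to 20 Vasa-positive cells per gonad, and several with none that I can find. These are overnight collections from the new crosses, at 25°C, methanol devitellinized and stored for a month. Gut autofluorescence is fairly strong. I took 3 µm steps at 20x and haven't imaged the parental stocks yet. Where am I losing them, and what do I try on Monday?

My best bet is that weak staining against the gut background is hiding some cells, but real loss is plausible in new crosses. Expect roughly 10 to 15 per gonad. Your 3 µm steps and a month in methanol at −20°C should be fine.

- If the remaining cells are dim, suspect detection. Rehydrate gradually, incubate in primary overnight at 4°C, and use a far-red secondary (or red, failing that). Count at 40x through both gonads.
- If bright cells are scattered outside the gonads, they are mismigrating. Scan the whole embryo, and check staging by gut shape, since overnight collections include younger embryos whose gonads haven't coalesced.
- If cells are bright but scarce everywhere, fewer formed or some died. Low pole cell counts at stage 5 point to maternal germ plasm, while normal counts point to later loss.

On Monday, stain both parental stocks alongside the crosses, using any stored embryos you have. Stage 5 embryos in the same tube give you a handy check on the antibody. Also collect for two hours and age for about 10 hours at 25°C, then count 20 embryos per genotype.

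If only the crosses are low, set up reciprocals and compare 18°C with 29°C, checking adult gonads too. Loss in one direction that worsens with heat suggests hybrid dysgenesis.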